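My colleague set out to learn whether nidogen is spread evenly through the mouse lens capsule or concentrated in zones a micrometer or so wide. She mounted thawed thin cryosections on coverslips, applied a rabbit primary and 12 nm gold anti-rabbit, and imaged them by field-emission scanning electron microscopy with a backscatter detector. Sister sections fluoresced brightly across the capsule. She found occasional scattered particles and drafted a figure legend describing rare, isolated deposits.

The legend is premature. The capsule is dense basement membrane, where gold conjugates can miss antigen that fluorescent secondaries detect, probably through poor penetration. That limitation arises during staining, whichever microscope follows.

She should repeat the experiment with an unconjugated antibody between primary and gold, which may reach buried primaries and multiply the accessible binding sites.

After blocking in 2% IgG-free BSA without goat serum, she should apply the primary overnight at 4°C and wash. Next comes unconjugated goat anti-rabbit IgG, starting with two to three hours at the fluorescent secondary's concentration. After three 20-minute washes, she should apply 12 nm gold anti-goat at about 1:15 for two hours, wash, and fix in 2% glutaraldehyde. An added offset of up to 10–15 nm is negligible for her zones.

Support for this approach is qualitative and comes from another matrix protein. She should therefore compare counts per capsule length with her original protocol, titrate against no-primary and no-bridge controls, and label an exposed antigen to verify the reagents.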